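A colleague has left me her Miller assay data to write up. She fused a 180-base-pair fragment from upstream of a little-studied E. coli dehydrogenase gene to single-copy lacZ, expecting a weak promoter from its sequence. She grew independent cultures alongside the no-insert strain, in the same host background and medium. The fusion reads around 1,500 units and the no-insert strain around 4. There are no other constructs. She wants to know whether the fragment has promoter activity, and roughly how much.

A rushed subtraction can label a working promoter as dead, so I should check whether that could happen here. It happens when a fusion reads within a few-fold of the no-insert strain. The insert may lower the background, for instance by cutting down read-through, and a faint promoter merely makes up the loss. In that range I would need the same fragment with its −10 elements inactivated to know where zero lies.

Her fusion, though, reads around 1,500 against 4, several hundred times higher. Whether the fragment's true background is zero or triple the control, my estimate moves by less than one percent. Building mutants to refine that baseline would not change the answer.

I'll therefore subtract the no-insert mean from the fusion mean in the ordinary way. Since the cultures are independent, I'll take the square root of the summed squared standard errors for the uncertainty. My write-up will show both raw means and state that the fragment has clear promoter activity, roughly 1,500 Miller units under her growth conditions.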